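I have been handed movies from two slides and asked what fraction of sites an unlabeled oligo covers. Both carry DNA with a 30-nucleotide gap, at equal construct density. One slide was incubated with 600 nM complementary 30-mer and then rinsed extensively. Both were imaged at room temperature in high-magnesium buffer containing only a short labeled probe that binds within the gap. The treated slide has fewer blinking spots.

Most people would start by comparing active-site densities, and I think that is right. I would hesitate if complementary oligo were free during imaging, since it can shorten probe dwells without a toehold. Here the excess was rinsed away, and the bound 30-mer stays put, leaving nothing to disturb probes at open gaps.

I will count repeatedly visited sites using identical thresholds and recording lengths, then calculate coverage = 1 − treated density/untreated density. Evidence for shortening varies between labs anyway, and overlaying my two dwell histograms should confirm that they agree.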